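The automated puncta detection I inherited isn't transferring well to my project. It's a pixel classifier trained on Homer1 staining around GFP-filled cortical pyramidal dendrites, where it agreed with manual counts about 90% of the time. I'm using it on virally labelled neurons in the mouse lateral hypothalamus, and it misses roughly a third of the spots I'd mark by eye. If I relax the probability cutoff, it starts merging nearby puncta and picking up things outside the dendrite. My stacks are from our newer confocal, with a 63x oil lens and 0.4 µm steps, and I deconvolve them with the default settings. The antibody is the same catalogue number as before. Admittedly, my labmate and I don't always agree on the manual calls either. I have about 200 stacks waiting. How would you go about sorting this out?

I would retrain the classifier on your own images, after settling what counts as a punctum. A new microscope and deconvolution change the features it learned, and hypothalamic puncta may be dimmer and more often on shafts. Moving the cutoff won't correct that.

First, have both of you independently mark about 20 dendritic segments spanning animals and image quality. Resolve disagreements, write down the rules and rescore. Your agreement is the realistic benchmark.

Next, compare pixel size and preprocessing with the original training data. Run a few stacks without deconvolution, rescaled to match. If detection recovers, you may be spared retraining. Otherwise, train on crops from 10 to 15 stacks, labelling dim puncta and the gaps between neighbours.

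Handle the other errors separately. Split merged puncta with a watershed seeded on intensity peaks, then assign them to a 3D dendrite mask, starting at 50% overlap. If merging persists, try a Laplacian of Gaussian spot detector.

Check precision and recall on animals excluded from training, in each experimental group. Once performance approaches your mutual agreement, freeze the settings and run all 200. Failing that, count a random subset manually, blind to group.

Your 0.4 µm steps are coarse for Homer1, so some small puncta will appear in only one plane. Remove any rule requiring two, and use about 0.15 to 0.2 µm for your next study.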